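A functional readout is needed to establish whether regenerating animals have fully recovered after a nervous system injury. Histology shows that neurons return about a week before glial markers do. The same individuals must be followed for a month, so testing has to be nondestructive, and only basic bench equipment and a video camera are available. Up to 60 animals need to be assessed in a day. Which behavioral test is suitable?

Assuming these are planarians, I would use negative phototaxis, measured before and immediately after a standardized challenge. Worms lacking glia can avoid light almost normally when rested, yet be slow or fail after sustained shaking under light, so testing only rested animals could declare recovery too early. Partly restored glia may give a smaller deficit, so check sensitivity in a pilot during the week before glial markers return.

1. House animals individually, for example 30 injured and 30 size-matched uninjured controls. Test before injury and then twice weekly, adding sessions during the week between neuronal and glial return. Keep temperature, time of day and time since feeding constant.

2. Set up six lanes about 10 cm long with 5 mm of culture water, a cool LED at one end and shade at the other, excluding room light. Start one animal per lane in the middle and film for five minutes.

3. Challenge the animals in a six-well plate for 20 minutes on an orbital shaker at 50 to 100 rpm, under a direct LED 25 to 30 cm away. Without a shaker, try a gentle pipette squirt every 15 seconds under the same lamp, though it may not be equivalent. Pilot this first, choosing a level that uninjured animals tolerate well, leaves new tissue undamaged and does not warm the water.

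4. Retest immediately, with no dark acclimation, and after 30 minutes of rest. Ten batches of six take about seven hours if you start the next batch during each rest.

5. Score coded videos for position each minute, time to reach shade, speed and path directness, which helps separate poor movement from poor orientation. Keep animals that never arrive in the analysis as timeouts. Compare the change after challenge between injured animals and controls.

Define full recovery beforehand, for example as both rested and challenged performance lying within 15% of same-day controls, including the confidence interval. Fix a parallel cohort at key times to relate behavior to histology, although matching timing alone will not prove that glia are responsible.

If the injury removes the eyes, phototaxis partly measures eye regeneration, so add righting time over five to ten consecutive flips. The challenge adds little until rested animals can find the shade. For trunk or nerve cord injuries, gliding speed is a good alternative. In fish or amphibian larvae, use repeated tap-evoked escapes, piloting any challenge separately.

Wipe the lanes and replace the water between runs, because mucus trails can influence the next animal.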